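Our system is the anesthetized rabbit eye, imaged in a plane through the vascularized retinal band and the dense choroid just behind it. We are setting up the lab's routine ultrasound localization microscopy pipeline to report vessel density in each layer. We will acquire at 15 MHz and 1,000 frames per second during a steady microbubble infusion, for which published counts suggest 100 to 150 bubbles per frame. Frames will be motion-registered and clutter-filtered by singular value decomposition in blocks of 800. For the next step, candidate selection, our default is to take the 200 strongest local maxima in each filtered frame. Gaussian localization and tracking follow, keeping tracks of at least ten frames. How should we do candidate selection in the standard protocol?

A local maximum is just a pixel brighter than its neighbors, so it could be a bubble, a sidelobe, leftover tissue or noise. Taking the strongest 200 means the effective threshold is whatever the 200th peak happens to be in that frame.

With 100 to 150 bubbles, that looks like comfortable headroom, at the price of 50 to 100 false candidates. Random noise should rarely link up for ten frames with a tight linking distance, so tracking ought to remove most of those. Tissue residue is more persistent, though registration and clutter filtering already target it.

But is the headroom real? The count comes from other people's acquisitions, and bubbles don't map one to one onto maxima. The choroid carries most of the blood in this plane, and its bright, overlapping echoes can produce extra interference peaks and sidelobes. Those could outrank a faint retinal bubble and use up the spare slots. Both layers draw on one quota, so the busier the choroid, the higher the bar for the retina.

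Then the ten-frame rule makes things worse. A retinal bubble that slips below rank 200 every few frames leaves fragments that get discarded, and tracking cannot recover detections it never received. We would read that as lower retinal vessel density, even if only choroidal filling had changed. A steady infusion would just keep the bias steady. We don't know that the cap will exclude real bubbles, but we can't rule it out, and density per layer is the very thing we're reporting.

So for the standard protocol, let's drop the fixed count and accept every local maximum above a threshold set relative to the noise at that depth. We should calibrate it on pre-infusion frames from the same plane, passed through the same filtering and tracking, so that false tracks are rare in each layer. Then we hold that threshold fixed through the acquisition and let the number of candidates vary.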